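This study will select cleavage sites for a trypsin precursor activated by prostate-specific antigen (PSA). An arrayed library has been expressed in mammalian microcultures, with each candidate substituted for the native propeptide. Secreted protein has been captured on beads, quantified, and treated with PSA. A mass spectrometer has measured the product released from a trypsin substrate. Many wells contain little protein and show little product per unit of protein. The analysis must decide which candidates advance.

Wells low on both measures will be classed as unresolved. Deleting the acidic propeptide can reduce expression and lower activity severalfold, and normalizing to protein mass cannot correct for unactivatable precursor.

We will rebuild these candidates and the current leaders as signal peptide, full acidic propeptide, candidate site, and mature trypsin, with cleavage exposing the exact mature N-terminus. Because supporting evidence is limited, both formats will run together, without enterokinase, and yield and specific activity will be reported separately. No site will be rejected until it has been tested with the propeptide.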